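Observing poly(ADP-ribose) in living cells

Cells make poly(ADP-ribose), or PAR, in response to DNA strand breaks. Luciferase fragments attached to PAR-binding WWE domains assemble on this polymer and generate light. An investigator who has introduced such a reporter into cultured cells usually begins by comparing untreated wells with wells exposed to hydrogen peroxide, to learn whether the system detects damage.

Use 25–50 µM peroxide for 30 minutes. Light output climbs from about 12.5 to 50 µM but is suppressed thereafter, so conventional doses of several hundred micromolar can make a functional reporter appear inactive. Because this range comes from one cell line, verify it with twofold dilutions covering about 3–200 µM, and work on the ascending limb. Treat a matched nonbinding WWE mutant, R163A, identically, and divide each line's mean treated signal by its vehicle mean. PAR elevates only the sensor, whereas interference depresses both.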